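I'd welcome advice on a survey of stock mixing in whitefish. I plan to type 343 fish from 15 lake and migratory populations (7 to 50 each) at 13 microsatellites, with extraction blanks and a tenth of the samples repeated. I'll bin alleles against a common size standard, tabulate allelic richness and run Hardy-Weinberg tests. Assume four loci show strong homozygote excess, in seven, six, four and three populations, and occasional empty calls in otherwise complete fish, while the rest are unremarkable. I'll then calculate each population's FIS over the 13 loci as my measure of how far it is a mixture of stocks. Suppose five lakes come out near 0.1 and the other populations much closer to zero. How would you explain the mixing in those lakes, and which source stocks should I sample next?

Pooling distinct stocks produces homozygote excess broadly across loci. A primer-site mutation produces it at one locus, because heterozygotes look homozygous and fish with two null alleles give empty calls. Your pattern points to null alleles, which blanks and repeats would miss.

Could four loci distort the picture that much? Yes: an FIS of roughly 0.3 at those four and zero at the other nine averages about 0.1, your whole signal.

I therefore wouldn't infer mixing or choose source stocks yet. Estimate null frequencies and recalculate FIS, with confidence intervals, from the nine sound loci. Those lakes will probably fall towards zero. Pursue sources only where a broad excess remains.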